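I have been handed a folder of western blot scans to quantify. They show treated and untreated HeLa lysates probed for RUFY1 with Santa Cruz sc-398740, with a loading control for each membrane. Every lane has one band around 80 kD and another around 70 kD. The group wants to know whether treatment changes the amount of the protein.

My first decision is which bands count. Both sizes fit RUFY1 isoforms, but this antibody's lower band stays put when RUFY1 is knocked down in HeLa. Adding that non-specific signal would shrink any real fold change. I'll measure just the 80 kD band, subtract background sampled away from both bands, divide by the loading control, and scale to that membrane's untreated mean. My axis will say "long-isoform RUFY1", because I can't claim a total. The supporting evidence is slim, so I'll request a knockdown lane to confirm that my measured signal falls.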